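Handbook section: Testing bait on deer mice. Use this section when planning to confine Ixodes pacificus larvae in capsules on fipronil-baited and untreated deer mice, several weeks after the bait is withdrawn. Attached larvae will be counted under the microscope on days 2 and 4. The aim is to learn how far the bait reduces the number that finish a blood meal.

1. House each mouse over its own water moat to catch fed larvae. For Ixodes scapularis on partly protected, fipronil-baited white-footed mice, subtracting day 4 from day 2 attachments inflates efficacy and can show 100% despite survivors. That bias is unestablished in our species, so we measure feeding directly.
2. Collect replete larvae twice daily through day 4, and longer while live larvae feed, so slow feeders count.
3. Record every mouse separately, since one may supply all survivors.
4. Report efficacy as 100 × (C − T) / C, where C and T are mean replete counts per control and treated mouse.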